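Ten donor bacteria per recipient can yield fewer gene-edited cells than a smaller crowd would. Donors pass in the editing plasmid by mating, and standard plasmids lack the gene that discourages further partners, so recipients are engaged repeatedly and can die.

Chemists meet a similar reversal when tagging ketones in natural organic matter for mass spectrometry. A middling reagent dose labels best, while a large excess does little better than a shortage. Nobody knows why.

In both cases, an input that helps at first becomes harmful in excess.

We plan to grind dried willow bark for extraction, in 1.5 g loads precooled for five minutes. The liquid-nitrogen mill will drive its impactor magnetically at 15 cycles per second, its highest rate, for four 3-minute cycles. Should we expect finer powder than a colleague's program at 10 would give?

Impactor rate corresponds to donor number or reagent dose, and fine powder to the product. Counting blows may therefore overpredict fineness and cost us extract.

For bark this is a suspicion, drawn from limited evidence on dried root. There, 15 per second gives particles about twice as large as 10 does, possibly because the field reverses before each stroke finishes. Although longer reaction helps the chemists, longer milling doesn't rescue the root. Grind separate bark loads at 8, 10, 12 and 15 for equal times, size them by laser diffraction, and settle on the best rate before varying the duration.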